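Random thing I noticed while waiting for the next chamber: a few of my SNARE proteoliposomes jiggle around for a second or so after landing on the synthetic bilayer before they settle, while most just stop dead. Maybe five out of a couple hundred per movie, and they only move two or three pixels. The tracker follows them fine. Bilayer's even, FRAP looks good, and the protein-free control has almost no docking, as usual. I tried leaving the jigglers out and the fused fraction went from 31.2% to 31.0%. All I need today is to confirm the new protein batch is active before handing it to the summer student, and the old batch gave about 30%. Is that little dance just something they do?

Yes, that's a normal thing for them to do. Most likely those few are held at first by just one or two SNARE complexes or a loose contact, so they wander a little until more attachments form and pin them down.

At five in a couple of hundred, with good FRAP and a clean protein-free control, they don't suggest a problem. Leave them in, since the tracker follows them and excluding them only shifts the result by 0.2 percentage points.

Your new batch is active, and 31% against about 30% is effectively the same as the old one. Go ahead and hand it over, along with one of today's movies so the student knows what a good run looks like.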